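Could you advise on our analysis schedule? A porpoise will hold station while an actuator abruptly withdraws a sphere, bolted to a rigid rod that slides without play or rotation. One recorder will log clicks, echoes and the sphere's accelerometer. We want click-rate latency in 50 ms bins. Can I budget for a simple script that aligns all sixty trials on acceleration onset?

Clock drift is the usual concern, but your single recorder disposes of it.

You are timing a stimulus at its source, which inflates latency if the source stirs before the signal reaching the animal changes. That happens with a sphere on a slack line: tightening and rotation can trip the sensor about 100 ms early while scarcely altering the echo, so the animal probably misses them. On such rigs, zero belongs at the range reversal in the approaching animal's echogram, and the accelerometer supplies pull strength.

Your rod, however, leaves nothing to tighten or swivel. The first acceleration is already a change in range. Go ahead and budget for the script, with acceleration onset as time zero.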